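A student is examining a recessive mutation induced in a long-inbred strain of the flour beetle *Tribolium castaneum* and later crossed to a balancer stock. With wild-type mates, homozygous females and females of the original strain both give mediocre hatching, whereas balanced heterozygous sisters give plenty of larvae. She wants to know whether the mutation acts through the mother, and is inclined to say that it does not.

The two controls disagree, suggesting that the original strain is subfertile.

**Why can't hatching settle the question?** Similar totals can conceal different failures, while sisters may mask background defects and exaggerate the deficit.

**What should she do?** She should stage timed, DAPI-stained embryos from all three groups and locate the parental arrest. She should then compare stages with and without embryos stalled there, excluding them from every genotype.

**What would support a maternal effect?** After exclusion, the controls agree and the mutants differ from both. Defects sharing one stage require outcrossing or rescue.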